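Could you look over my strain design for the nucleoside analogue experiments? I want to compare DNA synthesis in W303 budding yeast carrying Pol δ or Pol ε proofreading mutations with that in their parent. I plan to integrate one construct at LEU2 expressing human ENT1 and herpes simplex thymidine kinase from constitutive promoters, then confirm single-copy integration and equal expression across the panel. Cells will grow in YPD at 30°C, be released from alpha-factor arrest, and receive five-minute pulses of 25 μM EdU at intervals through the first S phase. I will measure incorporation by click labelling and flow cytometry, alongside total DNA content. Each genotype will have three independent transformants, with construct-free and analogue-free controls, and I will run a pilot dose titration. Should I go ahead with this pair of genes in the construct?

Budding yeast takes up thymidine analogues poorly and has no thymidine kinase of its own, so your two genes supply the two missing steps. ENT1 brings EdU into the cell, and the viral kinase makes the monophosphate, which yeast enzymes carry on to the triphosphate. With pulses of only five minutes, you have good reason to want both.

What would concern me most is a difference in labelling capacity masquerading as a difference in synthesis. However, you are using one locus and confirming single copies and equal expression, which removes the obvious routes to that. Proofreading mutants also accumulate mutations quickly, but an odd clone should stand out among three independent transformants.

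EdU can provoke a damage response and impair growth, and that would matter if you were following labelled cells through further divisions. You are measuring brief pulses within the first S phase, so I expect little opportunity for it to distort the result. Whether 25 μM gives enough signal in YPD in five minutes is a fair question, and your titration answers it directly, with the construct-free and analogue-free controls defining background.

Then there are the mutations themselves. They could shift entry into S phase or alter nucleotide pools, so EdU brightness need not translate exactly into the amount of DNA made. But you are sampling across S phase and measuring total DNA alongside it. A delay should appear as a shifted time course, and a substantial change in labelling alone should appear as disagreement between EdU signal and the rise in DNA content. Neither possibility argues for a different transporter or kinase, since any route to EdU triphosphate would face the same competition from the cell's own nucleotides.

I am confident that this is the right pair for your comparison. Go ahead and build the strains as you have designed them.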